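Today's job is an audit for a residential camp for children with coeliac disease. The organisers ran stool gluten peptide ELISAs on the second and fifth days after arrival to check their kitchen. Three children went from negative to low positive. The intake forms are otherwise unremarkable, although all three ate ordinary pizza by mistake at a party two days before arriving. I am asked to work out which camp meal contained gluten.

Before opening the menus, I need to ask whether these results require a camp source at all. Pizza supplies grams of gluten, and the positives came seven days after it. An intake that large can show up again after a run of negative days, even beyond a week, so the earlier clean samples do not close that episode. Low readings would suit either leftover pizza peptides or a kitchen trace.

I will draw each child's timeline, shading 0.5 to at least 8 days after the party and 0.5–3 days after each suspect meal. Only a positive under a single band gets a source. All three fall under both, so I will write "indeterminate, possible carryover". I can confirm recent exposure, but I can neither blame nor clear the cooks.

Next I will request food assays and serial stools from two weeks after the party, a cautious cutoff that is unproven. My bands come from limited adult data and may not suit these children. Positives among campers with no earlier lapse would be better evidence against the kitchen.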